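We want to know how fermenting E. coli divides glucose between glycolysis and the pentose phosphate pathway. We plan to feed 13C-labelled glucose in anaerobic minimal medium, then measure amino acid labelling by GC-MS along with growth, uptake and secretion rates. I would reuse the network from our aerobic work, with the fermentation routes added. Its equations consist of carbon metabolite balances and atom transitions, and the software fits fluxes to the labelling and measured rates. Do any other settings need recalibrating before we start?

You can go ahead with the usual fit. Moving from aerobic to anaerobic cultures can cause trouble when a model balances ATP using maintenance fitted in air. In NCM3722 derivatives on glucose, that term is roughly 70 mmol/gDW/h for fast aerobic growth and only about 20, largely regardless of growth rate, in fermentation. Other labs' results are mixed, so anyone predicting uptake that way should compare it with an anaerobic measurement and refit slope and intercept if it fails.

Your equations, however, track only carbon. They impose no ATP balance, so maintenance never enters the calculation, and whatever causes the gap cannot bias your estimate through that term.

Collect samples during steady exponential growth, once labelling has stabilized. Correct the mass distributions for natural isotope abundance, and enter them with the measured exchange rates, their errors and the precursor demands for biomass. Minimize the variance-weighted differences between simulated and measured values from several starting points, and assess goodness of fit as you normally would. Report the split between the two pathways with its confidence interval, without any maintenance refit.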